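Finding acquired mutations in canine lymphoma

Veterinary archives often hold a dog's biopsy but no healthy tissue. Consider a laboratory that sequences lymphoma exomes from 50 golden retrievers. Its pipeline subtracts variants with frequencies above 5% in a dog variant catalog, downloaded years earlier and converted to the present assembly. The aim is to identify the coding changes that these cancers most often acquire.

The catalog's release can strongly affect the answer. Older resources may omit very common inherited alleles, which then resemble recurrent mutations. Absence must therefore be recorded as unknown frequency. Normalize the calls, consult current canine exome, genome and breed panels where available, and subtract variants exceeding 5% in any one. In human exomes, updating can raise removals by roughly a quarter, but that narrowly supported figure may not transfer to dogs. Measure it on identical calls as 100 × (new removed − old removed) / old removed. Only matched healthy tissue confirms that survivors were acquired.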